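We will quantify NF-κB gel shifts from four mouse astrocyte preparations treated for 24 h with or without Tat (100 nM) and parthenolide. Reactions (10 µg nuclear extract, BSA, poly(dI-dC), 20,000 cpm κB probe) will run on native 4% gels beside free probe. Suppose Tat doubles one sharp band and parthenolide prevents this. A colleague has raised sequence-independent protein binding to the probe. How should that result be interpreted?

An astrocyte that responds to Tat degrades IκB and sends NF-κB into its nucleus within minutes to hours. Newly made IκB then pulls some back out, while secreted cytokines can sustain the signal, so the 24 h sample reflects continuing activation. Parthenolide opposes this by inhibiting IκB kinase and can also modify p65. At harvest, prompt chilling and extraction largely halt trafficking, preserving the difference between treatments.

Once extracted, a protein that binds DNA indiscriminately could certainly shift the probe. However, it meets poly(dI-dC), typically in a thousandfold or greater mass excess, and spends the incubation mostly on that competitor. NF-κB prefers its κB site strongly enough to find the probe and remain bound through electrophoresis. Some nonspecific proteins, such as the end-binding Ku, can still give sharp bands, so sharpness alone proves little. To explain this result, though, such a protein would have to double its binding with Tat and lose that increase with parthenolide, at equal protein loading. A constant background would instead make the true induction look smaller.

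Tat itself is basic and could bind the probe, but any carried through washing and extraction faces the same competitor, and parthenolide has no obvious reason to remove it.

The result is therefore best read as a roughly twofold, parthenolide-sensitive increase in nuclear NF-κB DNA-binding activity at 24 h. Sequence-independent binding is an unlikely explanation. Competition with unlabelled wild-type and mutant probes would confirm specificity, and a p65 or p50 supershift would identify the subunits.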